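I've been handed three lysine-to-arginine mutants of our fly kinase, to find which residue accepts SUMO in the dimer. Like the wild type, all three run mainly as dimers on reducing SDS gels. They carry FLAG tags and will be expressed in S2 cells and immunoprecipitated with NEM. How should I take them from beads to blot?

One would normally fear that the mutations prevent dimerisation, but all three still dimerise.

What concerns me is that I'd be seeking a small site within something that won't come apart. A probe reports only exposed sites, so covered material reads as absent. The membrane protein mouse TMC1 labels poorly with surface biotin despite reaching the surface, probably because its lysines lie against the membrane or are tied up in salt bridges. Here the obstruction would be the dimer's remaining structure. Even wild type might look blank, leaving me unable to recognise a mutant that truly lacks SUMO.

Since SDS-resistant dimers can mask SUMO while other epitopes stay visible, I'll probe released monomers. I'll reserve routinely prepared references and give the remaining beads a prolonged incubation in 2× loading buffer containing 4% SDS and 200 mM DTT, testing 5–60 minutes at 95°C. FLAG must show nearly all dimer becoming monomer for every construct. Only then, with SUMO detectable on dissociated wild type, will I trust a mutant's blank lane.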